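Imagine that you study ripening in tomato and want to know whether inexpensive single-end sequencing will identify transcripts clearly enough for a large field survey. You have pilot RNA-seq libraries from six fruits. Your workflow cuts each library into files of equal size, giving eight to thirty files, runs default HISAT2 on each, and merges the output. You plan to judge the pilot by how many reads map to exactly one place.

That number depends partly on your workflow. HISAT2 remembers junctions from earlier reads and tries them on later ones. Picture a read that fits one gene directly and a related gene across a junction. A process that knows the junction can report both. A process that has seen only a small file may report just one. This is the likely reason splitting produces more unique reads, and it gives you no grounds for trusting them more.

So take a representative library and align it whole, in eight parts, and in thirty. For unique reads and for secondary alignments, compute 100 × (merged − whole) / whole. With single-end reads, anticipate up to about one percent more unique reads and a few percent fewer secondary alignments. Paired-end shifts tend to be at least double that. The overall alignment rate will tell you almost nothing.

These expectations rest on limited human data, and the mechanism is inferred, so let your own tomato comparison decide. If the difference affects your decision, realign all six libraries whole.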